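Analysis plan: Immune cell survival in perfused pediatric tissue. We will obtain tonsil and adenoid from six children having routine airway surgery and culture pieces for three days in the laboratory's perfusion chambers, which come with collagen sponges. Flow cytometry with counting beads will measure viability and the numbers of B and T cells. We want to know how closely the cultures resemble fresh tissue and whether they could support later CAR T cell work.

All cultured pieces will be embedded in 0.5% agarose. Both tissues lose more immune cells and viability between sponges, so the supplied mount would understate how well they can be maintained.

Each chamber will receive four 3 mm cubes in 300 µL of agarose at 40 °C. After gelling, we will add 10 mL of medium and alternately infuse and withdraw 3 mL at 1 mL/min, pausing for five seconds between strokes.

The primary outcome will be live cells per piece on day three, divided by live cells in an equal-sized fresh piece from the same child and organ. We will report this ratio by donor for total cells, B cells and T cells, alongside percent viability. Counts from the medium will not serve as a measure of retention, because they omit cells lodged in the mount. A low ratio will be reported as loss, with no mechanism assigned.

Anti-CD19 CAR T cells delivered in the medium enter embedded tonsil in small numbers and deplete B cells within about two days. The follow-up work will therefore use tonsil with its gel intact.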